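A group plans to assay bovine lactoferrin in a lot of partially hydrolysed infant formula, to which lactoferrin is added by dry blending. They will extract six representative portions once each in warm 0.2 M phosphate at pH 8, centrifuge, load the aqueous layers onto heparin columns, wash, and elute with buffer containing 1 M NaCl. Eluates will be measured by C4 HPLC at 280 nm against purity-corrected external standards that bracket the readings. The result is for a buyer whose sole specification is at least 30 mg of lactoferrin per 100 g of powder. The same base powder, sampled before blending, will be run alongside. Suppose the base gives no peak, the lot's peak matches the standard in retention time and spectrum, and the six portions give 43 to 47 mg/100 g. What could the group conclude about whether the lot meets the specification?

The lowest portion reads 43 mg/100 g against a minimum of 30. For the lot to fail, even that reading would have to overstate the true content by more than 40%, so I care mainly about errors that could make the result much too high.

A partially hydrolysed formula is full of peptides, some of which could bind heparin and absorb at 280 nm. But the same base powder, taken through the same procedure, gives no peak. A matching protein spectrum alone would be modest evidence of identity, yet together with the retention time and that clean blank, it leaves little room for an impostor. The standards are corrected for purity, which removes one real source of overestimation, and they bracket the readings, so nothing is extrapolated.

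Recovery is less certain. Warm, fairly concentrated phosphate helps free lactoferrin from the other ingredients, but its ionic strength can also weaken binding to heparin, and positively charged peptides may occupy sites on the column. Some lactoferrin could escape in the wash, or stay with the fat or pellet, and external standards would not correct for that. All these losses lower the reading, however. If recovery were 80%, a measured 45 would mean about 56 mg/100 g. A spiked sample would refine the content, but finding such a loss would only strengthen the pass. The hydrolysis itself should not have damaged the lactoferrin, which was added dry afterwards.

Dry blending can leave rich and poor pockets, so a single scoop might mislead me. Here six representative portions, separately extracted, span only 43 to 47. That spread already includes both uneven mixing and extraction variability, and it is small beside the 13 mg/100 g between the lowest result and the limit. Extracting each portion twice would add little.

The group can conclude with high confidence that the lot meets the buyer's specification. I would report about 45 mg/100 g, uncorrected for recovery, and pass the lot on these measurements.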